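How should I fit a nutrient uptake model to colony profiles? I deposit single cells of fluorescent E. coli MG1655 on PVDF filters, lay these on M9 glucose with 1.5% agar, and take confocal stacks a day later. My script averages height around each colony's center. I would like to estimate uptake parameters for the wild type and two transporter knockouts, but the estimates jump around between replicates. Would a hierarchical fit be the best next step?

Look at the outlines before changing the fit, because your script assumes axial symmetry. Hard agar stops cells swimming through the gel, but yours sit on the filter, where they can still move, probably in a thin liquid film. Motile cells make lopsided, variable colonies there. Averaging around the center smears their edges, and even a hierarchical model may read that smear as a difference in uptake.

I would collect the profiles again:

1. Delete the flagellin gene, *fliC*, in your fluorescent parent, and rebuild both knockouts in it. That parent becomes your control.
2. Keep *flu* and *fimA*. Reproducibility does not require removing these phase-variable adhesins, and their loss could change shape.
3. Image the old and new parents at 24 hours. Check that ΔfliC outlines are circular, profiles agree across directions, and independent replicates overlap.
4. Then average and fit colonies of matched age, using their outer surfaces.

Do run that check, since support for the deletion is visual and limited to one K-12 setup. I cannot say how much your estimates will tighten.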